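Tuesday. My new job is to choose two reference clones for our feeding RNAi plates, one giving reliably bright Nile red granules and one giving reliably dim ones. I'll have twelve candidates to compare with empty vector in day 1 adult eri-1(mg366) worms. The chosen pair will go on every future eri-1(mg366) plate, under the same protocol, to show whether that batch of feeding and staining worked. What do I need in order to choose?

Do I need N2 as well? I would if I were claiming that these genes normally raise or lower staining, since some knockdowns move this signal in opposite directions in eri-1 and wild type. But I'm choosing the clones in the very strain and protocol where they'll be used, and they only have to behave consistently there. Their direction in N2 has no bearing on that. I'll compare them with vector over independent eri-1 runs and take the steadiest bright clone and the steadiest dim one that leave the worms healthy.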